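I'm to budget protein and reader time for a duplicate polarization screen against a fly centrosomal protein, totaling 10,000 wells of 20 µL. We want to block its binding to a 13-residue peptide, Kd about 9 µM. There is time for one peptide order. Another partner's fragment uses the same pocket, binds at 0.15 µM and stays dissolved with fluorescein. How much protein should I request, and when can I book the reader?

Both answers depend on a labeled molecule, and I was about to assume that it would behave like the bare one. Attachments can change what a molecule associates with, sometimes drastically. I remember the yeast mutant that relieves defects in finishing mitosis but reportedly aggravates them when tagged, for reasons still unknown.

Here the attachment would be fluorescein on just 13 residues. I can't know whether that would stay soluble without testing it, and failure would cost the booking. Even success would mean about 9 µM protein for half binding, or 1.8 µmol across 200 mL.

But I needn't label the peptide I want to block. I'll order the tighter fragment as tracer and ours unlabeled. With 40 nM tracer, half binding takes 0.17 µM protein, or 34 nmol, so I'll request 70 nmol to cover pilots and dead volume. First I'll check tracer solubility and Kd in plates with DMSO. Then I'll titrate our peptide to 180 µM, and confirm the booking only if this control drives polarization toward the free-tracer value.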